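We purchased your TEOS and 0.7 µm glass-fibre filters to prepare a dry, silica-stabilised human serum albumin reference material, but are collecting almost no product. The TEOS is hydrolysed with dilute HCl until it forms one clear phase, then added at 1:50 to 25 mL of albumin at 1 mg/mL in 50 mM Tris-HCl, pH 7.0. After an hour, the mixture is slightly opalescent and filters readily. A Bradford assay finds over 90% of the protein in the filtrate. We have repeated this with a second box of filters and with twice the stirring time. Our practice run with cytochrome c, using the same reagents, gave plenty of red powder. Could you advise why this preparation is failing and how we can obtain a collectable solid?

The most likely cause is albumin's charge. Cytochrome c (pI about 10) is positive at pH 7 and gathers negatively charged silica into large aggregates. Albumin (pI about 4.7) is negative, so it stays dissolved while the silica forms a fine, opalescent sol that passes through the filter. Your successful practice run shows that the TEOS and filters are working.

We suggest first replacing the Tris with 50 mM glycine, pH 7.4, which can give a filterable solid with mildly acidic proteins. Albumin is more acidic and may respond less well, so test 1 mL, alongside Tris with 20 mM calcium chloride as a fallback. Monitor the pH, as glycine barely buffers here. After an hour, centrifuge at 14,500 g, wash with water and assay both liquids. Scale up if little albumin remains in them.

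If neither works, add a cationic polymer. Prepare polyallylamine hydrochloride at 10 mg/mL, adjust it to pH 7, and add it to 1 mL portions of your albumin solution at 0, 0.1, 0.25, 0.5 and 1 mg/mL. Add 20 µL of freshly hydrolysed TEOS to each, mix gently for 30 minutes and centrifuge at 10,000 g for five minutes. Scale up the lowest dose that retains most of the albumin after washing, then filter and dry as before. Branched polyethyleneimine is a reasonable substitute over the same range.

Please judge the result by protein capture, because salts and polymers can also precipitate empty silica. The polymers can interfere with the Bradford assay, so include matching protein-free blanks or compare the supernatants and washes by SDS-PAGE. A control without TEOS will show whether the polymer is precipitating albumin by itself.

For another polymer-free route, try 50 mM acetate at pH 4.0 to 4.5, where albumin becomes positive. Silica condenses much more slowly there, so allow several hours or overnight, and be aware that albumin begins to change conformation in this range. The last resort is to use a much higher proportion of precursor, let the whole mixture gel near pH 7, then dry and grind it. This traps protein regardless of charge, although you should first evaporate the ethanol from the hydrolysed TEOS.

Before assigning a reference value, measure recoverable albumin and monomer content in several separately weighed portions. Store the powder sealed with desiccant, as moisture uptake changes the albumin content per milligram.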